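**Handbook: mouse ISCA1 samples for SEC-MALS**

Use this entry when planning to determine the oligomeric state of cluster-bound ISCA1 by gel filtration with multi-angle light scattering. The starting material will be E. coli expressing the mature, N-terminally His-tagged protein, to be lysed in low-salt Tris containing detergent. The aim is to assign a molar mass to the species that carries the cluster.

1. Purify half the pellet in air and half anaerobically, under otherwise equal conditions. Unlike ISCA2, ISCA1 can precipitate anaerobically, whereas air gives nearly full, transferable [2Fe–2S] loading.
2. Measure iron and sulfide, because laboratories report different loading.
3. Overlay the spectra before judging recovery, because air can change a cluster without removing it.
4. Set the SEC-MALS atmosphere separately, since it need not match the purification.
5. If the spectra disagree, inject anaerobic protein. If they agree, inject whichever preparation recovers more soluble holoprotein. If only air succeeds, establish the cluster type independently and inject that sample.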